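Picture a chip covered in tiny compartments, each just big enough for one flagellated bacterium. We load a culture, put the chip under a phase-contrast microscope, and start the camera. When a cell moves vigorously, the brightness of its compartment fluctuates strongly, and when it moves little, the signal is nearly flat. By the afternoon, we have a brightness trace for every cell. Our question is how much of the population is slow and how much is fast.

You might reduce every trace to a number and look for two peaks. But a confined bacterium can be lively, turn sluggish for a long while, and recover, perhaps because walls interfere with its flagellar bundle. Catch it mostly during the lull and you will misclassify it. Tomorrow's replicate will repeat the mistake.

So we keep time in the analysis. We move a five-second window along the trace and calculate M, the window's standard deviation over an empty compartment's. We pool these values, giving every cell equal say. Provided two modes emerge, we fit two Gaussians and draw a line where the weighted curves meet. Then we ask what fraction of its windows each cell spends under that line, and call it q.

Here is the distinction to remember. Average q tells us how much time is spent slow. Counting cells with q near one tells us how many stay slow. Cells near zero stay fast, and the others switch. Report all three groups and how long you watched, since a longer movie may reveal more recoveries.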